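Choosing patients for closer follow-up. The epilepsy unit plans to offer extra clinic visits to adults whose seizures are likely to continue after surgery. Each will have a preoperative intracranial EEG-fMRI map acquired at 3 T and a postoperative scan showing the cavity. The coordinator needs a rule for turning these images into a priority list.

A hasty list of everyone whose strongest BOLD cluster survived would flag many who will do well.

1. Keep only confident maps, with a strong, dominant peak, because unscreened maps predict failure unreliably.
2. Compare only maps with that peak removed against maps with no significant cluster resected. Call the rest indeterminate, because good outcomes often follow removal of a weaker cluster.
3. Check these groups in our past patients, counting each once, because results differ between labs.
4. Once enough cases confirm that missing every cluster goes with poor outcome, give that group the extra visits.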